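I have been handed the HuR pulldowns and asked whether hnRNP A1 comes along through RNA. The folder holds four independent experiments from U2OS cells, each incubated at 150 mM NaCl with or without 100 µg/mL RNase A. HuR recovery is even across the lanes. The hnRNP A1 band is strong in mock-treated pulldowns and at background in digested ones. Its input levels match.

Do I need more bench work? I would if the partner had survived digestion, since compact mRNA-protein particles can hide bridging RNA at 150 mM NaCl. That would call for digesting at 450 and 600 mM too, each with its own untreated control. Here, though, hnRNP A1 already leaves in ordinary buffer, so the enzyme plainly reached the RNA that matters. Extra salt would settle nothing further. I will normalize hnRNP A1 to recovered HuR, divide treated by mock, and report the association as RNA-dependent.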